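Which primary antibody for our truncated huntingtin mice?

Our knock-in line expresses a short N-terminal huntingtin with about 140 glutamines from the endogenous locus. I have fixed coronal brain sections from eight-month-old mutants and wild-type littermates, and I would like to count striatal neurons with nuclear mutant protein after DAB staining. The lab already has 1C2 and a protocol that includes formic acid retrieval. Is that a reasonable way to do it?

Yes, go ahead with 1C2. The reason to favor mEM48 arises when you western blot exon 1-sized huntingtin straight from knock-in lysate, where 1C2 may show nothing. You are staining sections, and there 1C2 does detect nuclear mutant huntingtin.

Keep your formic acid retrieval, quench endogenous peroxidase, block, and develop with DAB as usual. Count matched striatal levels blind to genotype. Reports on antibody performance are not uniform, so first stain a few mutant sections beside wild-type and no-primary controls to verify that the nuclear signal is specific.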